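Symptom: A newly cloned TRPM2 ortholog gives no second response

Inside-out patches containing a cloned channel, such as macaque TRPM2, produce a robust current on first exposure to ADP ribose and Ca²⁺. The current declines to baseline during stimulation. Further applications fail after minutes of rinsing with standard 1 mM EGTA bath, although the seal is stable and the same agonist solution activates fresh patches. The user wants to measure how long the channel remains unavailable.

**Possible cause.** The rinse may contain too much Ca²⁺. EGTA leaves about 1 nM, and a state favored by Ca²⁺ can bind it far more tightly than activation would suggest. Recovery rate is approximately k₀/(1 + [Ca²⁺]/K), with k₀ the rate without Ca²⁺ and K the apparent dissociation constant of the inactivated state. Human TRPM2 appears trapped at 1 nM but recovers partly at low picomolar levels. Whether your ortholog does the same must be tested.

**Remedy.**

1. Replace the rinse with 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, set to pH 7.1 with NaOH. This is the decisive change.
2. Exclude Mg²⁺, which ties up CDTA, and ADP ribose, which holds channels in the Ca²⁺-bound inactivated state.
3. Add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to all bath solutions to maintain PIP₂ and suppress TRPM4-like currents. Use 1 mM EGTA in the pipette.
4. If you must use another chelator, multiply its apparent dissociation constant by total contaminating Ca²⁺ and divide by the unbound chelator concentration. Aim for a low picomolar result, as the range up to 1 nM is untested.
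5. Drive inactivation with 32 µM ADP ribose and about 110 µM free Ca²⁺.
6. Rinse for ten seconds to several minutes, probing with 1–2 s agonist pulses through a fast exchanger. Probe sparingly, because rescued channels can inactivate very quickly.
7. Plot normalized peaks against accumulated rinse time, leaving out the pulses. Report the fitted plateau alongside the time constant, since recovery may be incomplete.

**Confirmation.** Give a single inactivated patch an EGTA rinse followed by a CDTA rinse of the same length, probing after each. Current that returns only after CDTA points to trapped Ca²⁺. Zebrafish TRPM2, which recovers even in EGTA, serves as a positive control.

**Limits.** Even the human evidence is qualitative. Picomolar concentrations come from 25 °C constants rather than measurement, and CDTA could also extract structural metals. Recovery in this rinse does not imply recovery in intact cells.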